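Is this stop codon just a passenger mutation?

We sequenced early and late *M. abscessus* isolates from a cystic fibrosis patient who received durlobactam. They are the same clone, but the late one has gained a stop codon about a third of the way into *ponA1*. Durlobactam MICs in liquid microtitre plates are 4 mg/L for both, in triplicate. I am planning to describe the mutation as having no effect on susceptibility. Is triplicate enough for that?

**Best answer:** No number of broth replicates would support that claim. In laboratory strains, losing PonA1 can increase the durlobactam MIC more than sixteenfold on agar with little or no movement in broth, so suspect resistance. Run both isolates and a susceptible reference together on 7H10 agar, with twofold dilutions from 1 to at least 128 mg/L, and read at five days. An independently repeated rise of fourfold or more indicates reduced susceptibility, although its clinical meaning is unknown. Until then, write that your assay cannot exclude resistance.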